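A biochemist would naturally assume that protein purified in strong urea and thoroughly dialysed carries no ATP. Yet some can remain, probably from the bacteria that produced it. When ATP is added and the bound amount measured, old and new are counted together, and binding reads high. A protein-free blank reveals nothing.

The general difficulty is that some background arrives with the very material under study. Leaving that material out of the blank leaves the background out too.

Exercise.

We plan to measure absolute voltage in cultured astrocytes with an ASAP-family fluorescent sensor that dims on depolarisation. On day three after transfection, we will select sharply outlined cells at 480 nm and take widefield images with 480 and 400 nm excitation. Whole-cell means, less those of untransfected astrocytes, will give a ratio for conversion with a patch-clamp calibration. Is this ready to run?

Solution. This blank also omits the material under study, so any background belonging to that material will pass as signal. Untransfected astrocytes are the protein-free tube, and sensor inside the cell is the ATP already aboard.

With the ASAP-type sensor rEstus in HEK293T cells, internal compartments can fluoresce strongly at 400 nm and scarcely at 480 nm, probably because of their acidity. They don't report surface voltage, and they lower the 480/400 ratio. Astrocytes may likewise read falsely and unevenly depolarised, so examine their interiors at 400 nm.

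The biochemist can subtract an untreated portion of the same batch, but this background varies from cell to cell and must be excluded by position. Before running, replace whole-cell means with a band as wide as the rim seen at 480 nm. Discard segments that touch internal spots, measure identical pixels in both channels with careful background correction, and analyse the clamped cells in the same way.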